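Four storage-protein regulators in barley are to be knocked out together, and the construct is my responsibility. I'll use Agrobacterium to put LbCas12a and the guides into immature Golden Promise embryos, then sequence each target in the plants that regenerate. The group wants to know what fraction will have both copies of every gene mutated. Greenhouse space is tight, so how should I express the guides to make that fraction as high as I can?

In stable rice transformants, the fraction of plants biallelic at every Cas12a target depends strongly on how the guide cassette is organized. Self-processing doesn't guarantee success: a compact array with a ribozyme at either end can edit weakly, even when a strong Pol II promoter serves it alone. I shouldn't take it on trust in barley.

I'll start from the design that gets four rice targets almost fully biallelic with LbCas12a. That means a guide cassette apart from the nuclease, driven by maize ubiquitin, with hammerhead and HDV ribozymes bracketing every single crRNA.

Its edge is known in japonica callus kept at 32 °C, and not every lab sees the same result. For barley, with its cooler culture, I have to measure it. I'll make both constructs with one set of spacers, transform them together, and sequence 30–60 independent lines per construct, tallying those biallelic at all four genes.

Two poor tallies would send me to test each guide separately and check the nuclease and temperature. Otherwise, I'll choose the bracketed guides for a clear lead and the array for anything less.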